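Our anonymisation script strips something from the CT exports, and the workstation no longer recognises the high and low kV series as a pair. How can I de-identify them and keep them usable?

Most likely the script removes private tags needed for pairing, or remaps UIDs inconsistently. The quickest fix is usually the scanner's or workstation's own anonymised export, with both series sent together. To repair the script:

1. Give both series the same new Study Instance UID and the same new Frame of Reference UID, keeping series and image UIDs unique and cross-references consistent.
2. Preserve Image Type, kVp, geometry and relative acquisition times.
3. Retain the vendor's dual-energy private tags and their private creator entries, using its DICOM conformance statement as a guide.
4. If pairing still fails, restore removed tag groups one at a time on a phantom scan.

Check retained tags and dose screenshots for identifiers before sharing. Failing that, process the originals first and de-identify the results.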